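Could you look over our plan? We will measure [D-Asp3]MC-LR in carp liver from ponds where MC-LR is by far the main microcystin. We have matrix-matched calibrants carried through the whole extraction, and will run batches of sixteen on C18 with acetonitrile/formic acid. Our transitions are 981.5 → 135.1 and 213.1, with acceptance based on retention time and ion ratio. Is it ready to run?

Poor recovery from liver is what most people would query, but your extracted calibrants allow for routine losses. I would look at whether your acceptance criteria can tell a minor compound from its near relatives. Where a measurement cannot separate two things, it returns their sum, usually labelled as the one being sought. In magnetic resonance of mouse lumbar cord, glycine probably supplies most of the peak customarily called myo-inositol, because they resonate almost together.

For you, the overlapping compounds would be the dmAdda isomers, which have lost a methyl from the Adda backbone and can come with MC-LR. I don't know that they reach carp liver, so this needs checking. If they do, you would overestimate the fish's [D-Asp3]MC-LR burden.

I would change the transitions before starting. Those isomers can elute with your analyte and give both of your fragments, so an inflated result can satisfy both criteria. Quantify on 981.5 → 539.3 and qualify on 375.2, which together pin down the missing methyl. Add their partners 14 Da away, 553.3 and 361.2, to detect the isomers. Then run a few exposed livers, since spiked blanks won't reveal this. Concentrations from 539.3 and 375.2 should agree, and a higher value from 135.1 would suggest hidden isomers.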